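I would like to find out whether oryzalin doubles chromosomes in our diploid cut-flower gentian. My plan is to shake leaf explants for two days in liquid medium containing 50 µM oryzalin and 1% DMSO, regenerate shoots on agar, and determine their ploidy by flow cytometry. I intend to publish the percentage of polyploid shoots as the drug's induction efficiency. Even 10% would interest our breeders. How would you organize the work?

Add a group that goes through everything except the oryzalin. Gentiana can produce polyploids spontaneously during regeneration in vitro, so some or all of a 10% yield might have appeared anyway. There is no established general rate to deduct, and you will need a figure for your own line.

1. Divide explants from one stock at random between oryzalin and DMSO alone, using several jars for each. Match the solvent concentration, shaking time and regeneration medium.
2. Start enough spares to finish with about 60 surviving control explants.
3. Measure one shoot per survivor in both groups, tallying tetraploids and mixoploids separately.
4. For each class, subtract the control proportion from the treated proportion and calculate a confidence interval for the difference.

Any polyploid controls could reflect cells already in the leaves, changes during regrowth or perhaps handling stress. This comparison will not distinguish those possibilities, but it allows for all of them.

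If the treated group is clearly ahead, publish the excess as oryzalin's contribution. Otherwise, report the polyploids you recovered and state that the drug's part is unresolved.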